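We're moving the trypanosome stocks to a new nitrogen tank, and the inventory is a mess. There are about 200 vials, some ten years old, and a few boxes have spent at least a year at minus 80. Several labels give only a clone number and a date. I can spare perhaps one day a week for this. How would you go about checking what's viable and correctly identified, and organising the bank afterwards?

I'd move everything first, cataloguing as you go, and then test only the lines that matter. Ten years in nitrogen is little cause for concern, whereas the minus 80 boxes may have lost viability. Thawing all 200 vials would take months and use up the stocks.

Spend the first day or two on the transfer, one box at a time on dry ice, ideally with someone taking notes. Photograph each label and record a unique ID, position and storage history. Then match clone numbers and dates against notebooks, and ask former lab members. Sort the lines into essential, replaceable and unknown, leaving the unknowns frozen until there is a reason to identify them.

Revive four to six lines at a time, starting with irreplaceable ones from minus 80. Thaw one vial per batch quickly, dilute into 10 ml of the appropriate warm medium, spin out the cryoprotectant and add selection after a day or two. Check motility immediately, but give poor cultures two weeks before giving up. Open a last vial only when you can expand and refreeze it. Bloodstream forms need attention every two days or so, so spread your weekly day over short sessions or arrange cover.

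For identity, drug resistance is a useful first screen, but many lines share markers. Confirm with PCR across the construct or modified locus, sequence RNAi inserts, and check tags or inducible knockdown where relevant. Test for mycoplasma at the same time. Handle unknowns as potentially human-infective under your local rules.

Refreeze each verified line from log phase in 10% glycerol, cooling at about one degree per minute and moving to nitrogen within a few days. Make three master and five working vials with printed cryolabels, and test-thaw one before discarding old stock. Keep one master in a separate tank. A shared spreadsheet with one row per vial, covering strain, life stage, construct, drugs, date and checks, is enough, provided everyone logs withdrawals.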